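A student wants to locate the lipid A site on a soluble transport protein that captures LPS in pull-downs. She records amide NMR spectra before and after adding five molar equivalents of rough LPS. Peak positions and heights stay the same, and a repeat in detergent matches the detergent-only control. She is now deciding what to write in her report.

**Question 1. Can she conclude that the protein does not bind in solution?**

She cannot. Shifts reflect occupancy, which depends on accessible ligand. Rough LPS is so poorly soluble that five nominal equivalents may leave the protein almost empty, and detergent does not guarantee a remedy.

**Question 2. What should she do next?**

She should repeat the titration with purified smooth LPS, whose hydrophilic O-antigen aids dispersal even when only lipid A is recognised. Using matched, detergent-free buffer, she should go stepwise from 0.1 to around 0.8 mg/mL, continuing only while intensities stay near their initial values. Some proteins lose signal throughout a domain at 0.2–0.5 mg/mL, probably by attaching to micelles, and such loss cannot define a site.

**Question 3. What would count as a convincing result?**

Residues whose combined shift, √(ΔδH² + (0.14ΔδN)²), exceeds twice the standard deviation should lie together on the structure. This check matters because the approach has little testing across proteins and serotypes. She should expect small changes that never level off, and should not report a Kd.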